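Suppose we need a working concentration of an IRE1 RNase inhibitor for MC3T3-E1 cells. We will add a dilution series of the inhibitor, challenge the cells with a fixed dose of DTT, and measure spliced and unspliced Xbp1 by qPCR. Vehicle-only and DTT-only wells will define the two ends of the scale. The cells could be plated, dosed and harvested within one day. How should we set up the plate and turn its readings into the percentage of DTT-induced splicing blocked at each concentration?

Seed the cells 24 hours before adding anything. The reason follows from the calculation.

Each well yields f = spliced / (spliced + unspliced). Call the vehicle value B, the DTT-only value D, and the value with DTT and inhibitor F. Then:

Percent inhibition = 100 × (D − F) / (D − B).

This treats B as resting splicing. But passaging itself causes substantial splicing in MC3T3-E1 cells, peaking near 6 hours and returning to baseline by 24. On the day of seeding, B is inflated. As D cannot exceed 1, the largest possible window, 1 − B, shrinks. The inhibitor also faces IRE1 activity from two sources, so the curve no longer describes the DTT response alone. Waiting removes the passaging contribution, provided all wells share a surface and plating time.

Is the wait sure to work? You can rely on 24 hours to restore baseline Xbp1 splicing in these cells. Whether a shorter overnight interval does so is not established. Allow the whole day, then run the series and choose the lowest concentration that gives the inhibition you need.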